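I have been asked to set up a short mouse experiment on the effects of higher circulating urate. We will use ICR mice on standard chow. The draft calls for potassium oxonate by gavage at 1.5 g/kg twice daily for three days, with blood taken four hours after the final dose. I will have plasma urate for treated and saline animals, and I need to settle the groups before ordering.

The dose looks generous beside injection protocols, but I can't infer a rise from that. In these mice, this oral schedule leaves four-hour plasma urate indistinguishable from control. Incomplete uricase inhibition is the likely reason, although an earlier peak is possible.

One option is to put 1.5 g/kg inosine into each oxonate dose, freshly suspended in saline at 5 mL/kg. I should then expect about 120 µM, which only reaches the bottom of the normal human range. Tissue urate doesn't rise, so my conclusions must be about plasma.

I need saline for the baseline, oxonate alone for the background, and inosine alone for its own effects. The oxonate group is also my local check, since results differ between labs. A week of oral oxonate alone does raise serum urate in Kunming mice, along with kidney injury.

I'll order for four groups and keep the four-hour bleed. If oxonate alone gives us enough of a rise, I'll drop inosine from later runs. Otherwise, I'll use the combination.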